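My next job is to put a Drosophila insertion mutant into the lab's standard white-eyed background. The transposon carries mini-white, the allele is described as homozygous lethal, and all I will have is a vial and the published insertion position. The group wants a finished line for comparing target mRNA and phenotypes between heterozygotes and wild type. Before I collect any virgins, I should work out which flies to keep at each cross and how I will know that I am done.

Ordinarily I would keep the reddest flies and confirm that homozygotes die, but neither observation identifies a locus. A stock can carry a second insertion on the same chromosome that separates during backcrossing and gives darker eyes. I could breed the allele out and still see lethality, because both insertions can be lethal. Pooling everything with colour would give me a mixed line. This is known from one copy of one stock, so I can't say how likely it is, or assume that paler means correct.

Here is what I will do.

1. I will maintain the original stock and cross carrier females to white-eyed males for at least six generations.
2. I will compare eyes among flies of equal age and sex, and give every shade its own line. This matters most, since I can't test what I have thrown away.
3. Even if I see just one shade, I will genotype single flies from each finished line. The deciding PCR crosses the junction, with one primer in the transposon and one in the flanking gene. A transposon-internal reaction and a genomic control go beside it, as do original and recipient flies.
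4. If only some pigmented flies have the junction, I will first try rebuilding from single positive founders until the shade is uniform. If only the original has it, I will restart there. If even the original lacks it, I will check my primers and the stock's identity.
5. If our claim depends on excluding a tightly linked or similarly coloured extra insertion, I will try copy-number measurement or mapping.
6. I will compare mRNA and phenotypes with wild-type siblings. True heterozygotes can lose only about a quarter of the transcript, so a small drop won't disqualify them. A wrong-insertion line can exceed wild type, for unknown reasons, and won't serve as my neutral control.

The line I hand over will be the one with the junction product.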